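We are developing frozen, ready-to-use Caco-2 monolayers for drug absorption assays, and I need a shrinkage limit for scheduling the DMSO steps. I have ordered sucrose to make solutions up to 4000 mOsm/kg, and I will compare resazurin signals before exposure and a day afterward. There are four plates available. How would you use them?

Give half of each plate's treatment wells to NaCl, matched to your sucrose levels in the same buffer and checked by osmometry. Sugar does not necessarily isolate volume injury. In attached endothelial cells it can do more damage than salt at equal nominal osmolality. That finding varies among labs, so test it in Caco-2.

Expose both sets for 15 minutes and normalize next-day recovery to identically washed isotonic wells. Choose an osmolality below the earlier decline, and divide isotonic osmolality by it for your minimum osmotically active volume fraction. Then validate the full DMSO schedule.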